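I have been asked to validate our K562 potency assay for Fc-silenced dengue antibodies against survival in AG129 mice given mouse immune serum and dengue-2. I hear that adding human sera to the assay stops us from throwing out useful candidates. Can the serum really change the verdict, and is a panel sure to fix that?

Yes, the verdict can change. In these mice, some antibodies that fail against one mouse serum protect against at least one human serum. A panel is the first thing to try, though I can't promise it catches every useful antibody, and nobody knows which serum speaks for patients.

I'll titrate our serum and three human sera, compare suppression at matched enhancing strength, and check each prediction against survival with that same serum. My ranking will use both suppression and neutralization. Anything with a split result stays in the freezer as a reserve.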